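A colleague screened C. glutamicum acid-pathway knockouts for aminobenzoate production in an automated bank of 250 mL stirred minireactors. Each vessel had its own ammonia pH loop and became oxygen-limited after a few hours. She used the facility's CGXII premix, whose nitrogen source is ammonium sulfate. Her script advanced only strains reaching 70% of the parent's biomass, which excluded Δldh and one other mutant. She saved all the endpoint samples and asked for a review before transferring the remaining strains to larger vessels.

The biomass cutoff should be withdrawn, because it may have removed the best producer. These small reactors link nitrogen delivery to acid production just as large ones do, so a strain making little lactate receives less ammonia. The premix also lacks urea. In such conditions Δldh can grow to only about half the parent's level, yet grow about normally once urea is supplied. Failing the cutoff therefore does not establish an unavoidable redox defect.

She should first assay every saved sample and rank strains by titre divided by dry biomass at the same time point. Absolute titre belongs next to that ratio, because a small denominator flatters it. A mutant with little growth and almost no product can stay excluded.

The essential follow-up is a replicated block of parent and Δldh, each in plain premix and in premix plus 5 g/L filter-sterilised urea. If only one position is free for the mutant, it should contain urea. Fill volume, impeller speed and gassing must match, as zero dissolved oxygen can conceal unequal supply. An acid line should be primed for any early rise in pH.

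She should export the ammonia totals and measure residual ammonium, amino acids and organic acids. Dosed nitrogen in g/L is roughly 14 × (lactate + acetate + 2 × succinate), using molar concentrations. Leftover ammonium does not rule out a benefit, since urea also yields CO2, which may aid NAD+ regeneration via succinate. Separate equivalent additions of ammonium and bicarbonate would probe this unresolved mechanism.

Success means near-parental growth and glucose uptake with a continuing product advantage. She should then check for extra succinate and acetate and compare both strains in fed-batch in the supplemented medium, selecting on titre, yield and volumetric productivity. The margin will probably be narrower than in the screen. Evidence for rescue is sparse and covers only Δldh, so any other knockout needs its own test.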